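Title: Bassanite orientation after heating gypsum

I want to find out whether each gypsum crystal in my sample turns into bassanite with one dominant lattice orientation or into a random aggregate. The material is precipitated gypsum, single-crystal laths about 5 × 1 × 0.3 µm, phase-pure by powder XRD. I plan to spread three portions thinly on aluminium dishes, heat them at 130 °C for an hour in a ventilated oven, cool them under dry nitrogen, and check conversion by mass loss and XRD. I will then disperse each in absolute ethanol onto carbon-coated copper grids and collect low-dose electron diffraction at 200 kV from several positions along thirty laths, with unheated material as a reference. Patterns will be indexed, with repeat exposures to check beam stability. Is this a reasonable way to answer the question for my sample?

Electron diffraction records every suitably oriented lattice in the illuminated volume. A lath with one dominant orientation should give related spot patterns along its length, whereas a random aggregate should give rings, superimposed patterns or abrupt changes between positions. The outline of the lath may survive in either case, but the diffraction would differ. A thickness of 0.3 µm will cause multiple scattering, which distorts intensities while largely preserving the spot geometry needed here.

The most obvious false sign of alignment would be surviving gypsum, which is already a single crystal. However, its strong spacing near 7.6 Å differs clearly from that of bassanite near 6.0 Å, so XRD will reveal substantial residue, and indexing against the unheated reference should identify individual unconverted laths. Dissolution and regrowth during mounting could also replace the original texture, but calcium sulfate is practically insoluble in absolute ethanol.

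Heating a thin layer at 130 °C could overshoot to soluble anhydrite, whose patterns resemble those of bassanite. The planned weighing after cooling under dry nitrogen addresses this, since bassanite formation removes about 15.7% of the starting mass and complete dehydration about 20.9%. The two products also share essentially the same channel framework, so some water exchange in air or the microscope vacuum is unlikely to create or erase a dominant orientation.

The beam itself can dehydrate gypsum or damage bassanite. Conversion will already have been established outside the microscope, though, and low doses with repeat exposures should reveal progressive changes. Rapid alignment of random grains along an entire lath is implausible. Bassanite's nearly trigonal symmetry may leave some twin variants unresolved, but that would not make a random aggregate look ordered.

The plan can go ahead as written. The risk of mistaking residual gypsum or a preparation artefact for oriented bassanite appears low with the existing checks, and there is good reason to be confident that thirty laths will show which behaviour prevails in this sample.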